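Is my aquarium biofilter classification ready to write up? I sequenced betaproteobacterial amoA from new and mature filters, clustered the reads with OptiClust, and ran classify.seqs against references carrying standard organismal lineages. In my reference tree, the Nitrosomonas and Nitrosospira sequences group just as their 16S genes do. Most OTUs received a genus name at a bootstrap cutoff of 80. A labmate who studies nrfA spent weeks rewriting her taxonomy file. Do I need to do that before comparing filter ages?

Best answer: No, you can keep your taxonomy file.

Your labmate's gene has a history that conflicts with organismal taxonomy. A single nrfA clade can span several phyla, so references that look alike carry unrelated names. The classifier's votes split among those names, and many OTUs get no further than Bacteria. Putting the gene clade in front of every rank lets those votes collect under a shared label.

The deciding fact in your post is that your amoA references group as their 16S genes do. Close sequence relatives are therefore also taxonomic relatives, and their votes already land on the same genus. Clade prefixes would mostly repeat information that the lineages contain.

Go ahead with the assignments you have. Report the reference version and cutoff, add up reads by genus for each filter, and list the remaining OTUs at the deepest rank with support. A few unresolved OTUs are normal with short reads or incomplete references. Then compare new and mature filters using your OTU table, with each filter as a replicate.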